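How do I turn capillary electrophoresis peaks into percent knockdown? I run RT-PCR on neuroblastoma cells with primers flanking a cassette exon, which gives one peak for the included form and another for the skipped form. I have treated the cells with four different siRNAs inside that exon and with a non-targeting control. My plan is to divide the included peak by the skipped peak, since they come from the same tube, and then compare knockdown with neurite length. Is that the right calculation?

Best answer: Relative to control, that gives you the shift in isoform ratio. It equals the fraction of target remaining only if the skipped form holds still, and often it doesn't. An siRNA against one isoform can reproducibly increase or decrease another, usually by less than the target changes, with the direction varying between siRNAs.

Suppose your ratio falls to 0.4 of control. That could mean a target level of 0.5 with the sibling at 1.25, or 0.3 with the sibling at 0.75. The peak ratio cannot distinguish them.

For every siRNA, measure each form against stable reference transcripts from other genes. Junction-specific qPCR will do this. Calculate the included level T and skipped level S as 2^(−ΔΔCt), then report T, S and T/S. Use three independent transfections, with an extra control transfection to gauge noise. There is no established range for sibling shifts, so you cannot substitute a correction factor.

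Finally, compare neurite length with all three quantities. An effect that persists whichever way S moves, and differs from knocking down the skipped form, best supports a role for the included form.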